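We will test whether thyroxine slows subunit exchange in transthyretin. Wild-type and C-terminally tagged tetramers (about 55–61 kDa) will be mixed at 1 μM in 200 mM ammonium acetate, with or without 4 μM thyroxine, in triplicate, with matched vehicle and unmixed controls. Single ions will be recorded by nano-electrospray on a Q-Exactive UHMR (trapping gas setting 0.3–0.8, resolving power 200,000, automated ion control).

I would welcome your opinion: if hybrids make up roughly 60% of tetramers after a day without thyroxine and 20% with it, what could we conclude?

Let's ask what differs between our two arms besides exchange. Low trapping gas pressure could favour some ions, but these tetramers have similar masses and charges, and the hybrids lie between the parents. To turn 60% into 20%, we would need a sixfold change in detection of hybrids relative to parents, specifically with thyroxine. That is implausible at matched settings, so we can hold the gas setting constant and expect most of this bias to cancel.

Bound ligand does not cancel, because only one arm contains it. Each tag adds roughly 1.5 kDa, while each thyroxine adds 777 Da. Two thyroxines therefore weigh about as much as one tag, and at 4 μM we should expect some double occupancy that may survive gentle electrospray. A doubly bound wild-type tetramer could then be counted as a one-tag hybrid, while a doubly bound three-tag hybrid could be counted as the fully tagged parent.

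Could that manufacture our result? If both arms really contained 60% hybrids, the three-tag species would make up roughly 15–20% of all tetramers. Misassigning all of it would still leave at least 40% hybrids, and wild-type tetramers shifting into the hybrid window would largely replace the loss. When little exchange has occurred, parents dominate, so the overlap mainly creates false hybrids and makes inhibition look weaker. Unmixed controls containing thyroxine will show how much this contributes.

We could therefore conclude that thyroxine slows subunit exchange under these conditions, consistent with kinetic stabilization of the tetramer. Against the 87.5% hybrids expected at equilibrium for an equal mixture, the vehicle arm is well advanced and the treated arm lags far behind. The true treated fraction may be below 20%, so before quoting a fold change in rate, we should fit the ligand-bound peaks or gently strip the ligand, and collect a time course.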